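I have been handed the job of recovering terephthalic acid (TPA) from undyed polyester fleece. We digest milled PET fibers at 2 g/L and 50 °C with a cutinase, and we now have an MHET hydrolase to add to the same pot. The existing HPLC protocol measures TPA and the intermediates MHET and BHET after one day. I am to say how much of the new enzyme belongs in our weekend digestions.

A one-day assay cannot set a weekend dose. Free MHET hydrolase can slow depolymerization from the start, even in small amounts, whereas clearing inhibitory MHET pays only once MHET would have built up. I could see conversion fall with dose on day one and peak at a middle dose on day two.

I will hold cutinase constant and add helper at molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Above all, I need samples at 12, 24, 36 and 48 hours and at the actual Monday harvest.

Conversion is the summed moles of TPA, MHET and BHET, times 192.2 g/mol, over starting PET mass. I will divide it by the cutinase-only conversion at each time, reading anything below one as net interference. A larger TPA share cannot settle this, because the product can get purer while less fiber dissolves.

The Monday values will decide the dose. Findings differ among labs, and fibers may behave differently from powder, so I will verify my choice with a fresh ratio series.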